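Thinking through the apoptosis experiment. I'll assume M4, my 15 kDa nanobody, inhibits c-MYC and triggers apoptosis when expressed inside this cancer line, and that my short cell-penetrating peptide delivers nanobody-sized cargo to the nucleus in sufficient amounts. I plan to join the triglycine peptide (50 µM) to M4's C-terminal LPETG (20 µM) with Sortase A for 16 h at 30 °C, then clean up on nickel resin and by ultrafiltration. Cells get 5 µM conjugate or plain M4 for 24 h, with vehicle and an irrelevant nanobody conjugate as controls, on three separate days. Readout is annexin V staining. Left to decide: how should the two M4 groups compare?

Sortase labelling works best on soluble, stable proteins with an exposed C-terminal LPETG, paired with a peptide bearing a free N-terminal glycine. A nanobody suits those requirements well. It is compact, generally tolerates 30 °C overnight, and has its C-terminus at the opposite end from its binding loops, so the attached peptide is unlikely to obstruct c-MYC recognition. Activity when expressed inside cells also indicates that M4 can function in a reducing environment.

Incomplete ligation is the main chemical risk, because the reaction is reversible and prolonged incubation allows some hydrolysis. A 2.5-fold peptide excess should nevertheless give substantial product, roughly 70% on a simple equilibrium estimate before hydrolysis. With the usual His-tagged sortase and a His tag downstream of LPETG, nickel resin retains enzyme and unreacted nanobody, while ultrafiltration removes free peptide. Some hydrolysed M4 could remain and lower the effective dose, but it would have to make up most of the preparation to erase the contrast. That is unlikely, and an intact mass measurement would show it.

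The other risk is that a cell-penetrating peptide can disturb membranes and produce annexin V staining independently of c-MYC. This is usually modest for a short peptide on a protein at 5 µM, and the irrelevant nanobody conjugate measures it directly. Endosomal trapping would ordinarily be a concern, but sufficient nuclear delivery is one of the stated assumptions.

The M4 conjugate should therefore give clearly more annexin V-positive cells at 24 hours than plain M4. Unconjugated M4 has no efficient route across the membrane and should stay close to vehicle, as should the irrelevant conjugate. The size of the increase cannot be predicted from these details, but an excess over both plain M4 and the irrelevant conjugate would support apoptosis caused by delivered M4. The plan can proceed as written, with floating cells collected along with attached ones.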